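**Gene counts from draft genomes**

The nCounter panel is meant to tally a sample's microRNAs. Its first human version can miss miR-124 even where that is the commonest one, for reasons unknown. Every other microRNA's share is then inflated.

PCR ratio tests are meant to count gene copies. A variant beneath a primer can silence one copy's signal, giving a tidy, repeatable answer that is one too low. Independent primer sites are needed to expose it.

In both, particular sequences consistently escape the tally.

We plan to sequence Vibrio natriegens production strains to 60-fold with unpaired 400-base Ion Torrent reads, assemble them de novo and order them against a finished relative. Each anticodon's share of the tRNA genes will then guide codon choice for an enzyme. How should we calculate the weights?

Assembly is our tally, and long repeats are its likely blind spot. Anticodons encoded there would look rare, inflating the rest and misdirecting codon choice.

Comparable E. coli K-12 drafts keep about 46 of 86 tRNA genes, and deeper sequencing doesn't help. Unlike single-copy dropout, this tends to remove whole tandem arrays, plus most rRNA-operon tRNAs, so no uniform correction works. Our organism and instrument need checking:

1. List the relative's tRNAs in rRNA operons and in repetitive arrays about a read long or longer.
2. See whether those loci coincide with contig breaks.
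3. If so, take weights from the finished relative, labelled accordingly, or obtain reads spanning the repeats.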